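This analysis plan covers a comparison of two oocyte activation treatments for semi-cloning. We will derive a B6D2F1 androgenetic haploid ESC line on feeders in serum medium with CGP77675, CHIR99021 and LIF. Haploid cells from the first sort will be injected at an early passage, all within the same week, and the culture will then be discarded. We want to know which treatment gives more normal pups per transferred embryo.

Donor cells will stay in the serum medium as proposed. With these additives, known as a2i/LIF, prolonged culture in serum medium leads to loss of paternal H19 and IG-DMR methylation and to falling birth rates. That is why a line intended for months of use is moved to serum-free N2B27 a2i/LIF after one or two passages.

Here the cells are used at an early passage and then discarded. Early passages in serum a2i/LIF remain well methylated at both regions, so the experiment ends before the decline becomes relevant, whatever causes it. A second medium is unnecessary.

On each injection day, oocytes will be allocated at random to the two treatments and will receive cells from the same suspension. Each recipient female will carry embryos from one treatment only. We will report the numbers injected, transferred and born normal in each arm.

We will compare birth proportions by binomial regression, allowing for injection day and clustering within recipients, and report the treatment effect with its 95% confidence interval.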